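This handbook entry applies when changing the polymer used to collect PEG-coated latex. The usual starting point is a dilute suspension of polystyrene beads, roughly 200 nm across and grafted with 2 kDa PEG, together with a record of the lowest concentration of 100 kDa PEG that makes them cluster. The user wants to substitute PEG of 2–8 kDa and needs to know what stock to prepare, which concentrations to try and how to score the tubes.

Onset values come from mixing a fixed amount of beads with increasing amounts of free polymer and noting where flocs first appear. Polymer excluded from the gaps between beads pushes them together, an effect called depletion. Simple scaling suggests that moving from 100 to 8 kDa takes only about 1.5 to 7 times more polymer by mass. On grafted beads this is far too low, possibly because small coils penetrate the coat.

1. Multiply the long-chain onset by 40–50. This matters most, because a series based on simple scaling will probably miss onset entirely. An onset of 2 mg/mL becomes 80–100 mg/mL. Apply no further molecular-weight conversion, since monomer and mass concentration ratios are identical.
2. Prepare about 300 mg/mL stock. After 1:1 mixing, a 200 mg/mL stock would barely reach onset.
3. Test final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Use your working bead concentration, because it also affects onset. Do not stop at the overlap concentration, about 50 mg/mL for 8 kDa PEG, as onset can lie above it.
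4. Keep the tubes near 20 °C. Heating can change how PEG interacts with the beads, and with long chains it can disperse flocs and then form them again.
5. Look for sediment, because short chains cause rapid bulk separation. Examine any long-chain controls by microscopy or light scattering, since their strings and branched clusters take a day to two weeks to equilibrate and may not settle.
6. Refine around the first positive tube, or extend upward if all are negative, so that onset is bracketed.
7. Dilute a positive sample below onset. Flocs held by depletion should redisperse.

The multiplier rests on limited evidence from one particle type. Use it to choose a trial range, and do not treat it as a scaling law. It may fail for bare particles, other grafted layers or adsorbing polymers.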